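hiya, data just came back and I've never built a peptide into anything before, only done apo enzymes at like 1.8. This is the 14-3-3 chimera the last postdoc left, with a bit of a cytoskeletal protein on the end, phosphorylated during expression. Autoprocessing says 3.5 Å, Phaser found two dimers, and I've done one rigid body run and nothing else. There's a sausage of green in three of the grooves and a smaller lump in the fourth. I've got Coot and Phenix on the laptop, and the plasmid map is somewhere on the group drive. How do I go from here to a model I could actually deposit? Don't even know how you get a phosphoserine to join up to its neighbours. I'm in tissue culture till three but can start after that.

Refine the protein first and build the peptide last. Green in the grooves is just what you'd hope for. At three, find that plasmid map and translate the whole insert, marking every serine and threonine in the tail and linker, because at 3.5 Å the density won't tell you the sequence. Run Xtriage, check you have free flags, and remove any peptide or waters left from the search model.

In phenix.refine, run about five cycles with torsion NCS, secondary structure restraints, grouped B factors, weight optimisation and a high-resolution 14-3-3 as reference model. Leave water picking off. Fix the helices in Coot, add TLS and repeat, then save that peptide-free map as your unbiased evidence.

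Superpose a high-resolution 14-3-3 phosphopeptide complex on your best chain to get the likely direction. The phosphate should sit in the strongest density, beside two arginines and a tyrosine (Arg56, Arg127 and Tyr128 in zeta). Build alanines outwards with Add Terminal Residue, probably five to eight residues in all, adding side chains where supported. For the phosphoserine, build a normal serine, then use Replace Residue (under Modelling in most versions) and enter SEP. Both programs know it and should link it automatically if it's in the same chain with consecutive numbering. If it drifts away on real-space refinement, check those two things and delete any stray OXT or TER.

Copy the peptide into the other two good grooves only if their own density agrees, and refine. The fourth may justify only a few residues or a phosphate, or nothing. Leave invisible linker unbuilt, and check symmetry mates, since tails can bind a neighbour. The intended site is the best bet, but a linker serine just before the motif's arginines may get phosphorylated and bind backwards. So count residues along any connecting density from 14-3-3's conserved C-terminal tryptophan to the phosphate. If there are too few, or the side chains won't fit, refine the other candidates in both directions and compare omit maps. If you can't choose, deposit just backbone and phosphate and say the assignment is ambiguous. Mass spec on leftover protein is well worth having, though it shows what's phosphorylated rather than what's bound.

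Aim for Rfree around 0.30 or below, a gap of about 0.05 and almost no Ramachandran outliers. Calculate a polder map for each peptide, run the wwPDB validation server, and deposit the mmCIF and structure factors through OneDep with the full construct sequence.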